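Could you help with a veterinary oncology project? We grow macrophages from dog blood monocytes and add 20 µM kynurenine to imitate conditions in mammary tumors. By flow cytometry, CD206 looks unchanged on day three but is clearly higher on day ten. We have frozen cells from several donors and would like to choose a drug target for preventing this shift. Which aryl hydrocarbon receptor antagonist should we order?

Most people would start with that antagonist, but it cannot reveal whether kynurenine or something made from it is responsible. Ten days gives macrophages time to produce quinolinate, the likely mediator in mouse cells.

Order a kynurenine 3-monooxygenase inhibitor, such as UPF648, first. Divide each dog's cells among vehicle, 20 µM kynurenine and 20 µM quinolinate, all with and without inhibitor. Stain for CD206 and viability on days three, six and ten. Measure quinolinate in cells and supernatant by mass spectrometry, because you must establish that the drug works on the canine enzyme.

Look above all for an inhibitor that silences kynurenine while leaving quinolinate effective. That pattern makes conversion your candidate target, and an earlier response to quinolinate strengthens the case. You can then examine the proposed NMDA receptor/Foxo1/PPARγ route and test T-cell suppression.

The evidence is largely from mice, so dogs may differ in timing or mechanism. If your cells make no quinolinate, or respond despite a confirmed block, your antagonist becomes a sensible next purchase.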